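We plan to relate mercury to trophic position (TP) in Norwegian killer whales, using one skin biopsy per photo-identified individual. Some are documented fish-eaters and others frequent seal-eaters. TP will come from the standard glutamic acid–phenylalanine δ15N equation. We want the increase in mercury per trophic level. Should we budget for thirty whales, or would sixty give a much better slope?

Reviewers often fear repeated sampling of one whale, but photo-identification rules that out. Before choosing a number, look at your horizontal axis, whose unit is borrowed from other organisms. An error in a conversion factor is inherited by every sample, so replication only makes the wrong answer more precise.

Your equation assumes that Glu − Phe widens by 7.6‰ per level. In these whales it widens less, partly because phenylalanine apparently becomes enriched as well, and they come out near TP 2. Fish-eaters and seal-eaters would be squeezed together. A real mercury difference could then look far too steep per level, or the relationship could vanish in analytical scatter.

Fund a small first batch from the documented animals, and calculate TP = 1 + (Pro − Phe − 3.1)/4.5. This proline formula gives plausible values in Norwegian skin, but other labs' results are mixed and it can misrank species. Check it against one plus the diet-weighted mean prey TP, and expand only if it agrees reasonably.

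Even then, sixty whales will not remove the uncertainty in the constants, which amounts to about 1.5 levels at TP 4. Keep the regression within this population's skin, and repeat it with 5.5 replacing 4.5, purely as a sensitivity test. To ask whether modest seal consumption raises mercury, do not turn to threonine, which is unreliable in skin. Cluster the multi-amino-acid profiles, label them from known feeders, and compare mercury among clusters.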